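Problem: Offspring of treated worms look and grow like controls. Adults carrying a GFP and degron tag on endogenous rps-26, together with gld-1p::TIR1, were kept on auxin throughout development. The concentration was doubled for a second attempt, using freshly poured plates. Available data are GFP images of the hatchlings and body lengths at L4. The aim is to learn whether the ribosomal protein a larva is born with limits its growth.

Likely cause: The TIR1 driver is unsuitable. Germline promoters are not interchangeable, and gld-1p can fail to lower hatchling RPS-26 even when mothers spend their lives on 1 mM auxin. Normal growth says nothing about your question until the larvae actually have less protein.

Remedy:

1. Stop increasing the dose and cross in sun-1p::TIR1, which is expressed in the germline and early embryo. Make it and the tagged gene homozygous. This is the essential change. The ubiquitous eft-3p also works, but depletes the mother's soma as well.
2. Raise mothers without auxin. At L4, transfer them to 250 µM IAA for 24 hours at 25°C.
3. Keep untreated mothers of the same strain, because the tag itself makes worms slightly smaller.
4. Place 1.5- to 2-fold embryos singly in auxin-free chambers with abundant food, and image every 10 minutes. Plan on roughly 100 animals per condition, spread over three repeats.
5. At hatching, subtract background from fluorescence, divide by body area, and normalize to controls. Aim for a 10-15% reduction. Adjust around 250 µM if needed.
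6. Replace the L4 endpoint, since protein and growth largely recover during L1. Straighten each outline and estimate volume V assuming rotational symmetry. Apply a three-point median filter, then fit ln V against time by robust regression from 2.5 to 6 hours after hatching. The slope is the specific growth rate.
7. Confirm that dimmer individuals tend to grow more slowly, allowing for considerable scatter, and that brightness and growth recover together.

Limits: The evidence against gld-1p is modest, concerns one protein, and does not exclude its use for other targets or within the germline. Step 5 lets you check either driver yourself. With sun-1p, you learn the effect of hatching with less protein, but cannot separate reduced maternal loading from degradation in the embryo.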